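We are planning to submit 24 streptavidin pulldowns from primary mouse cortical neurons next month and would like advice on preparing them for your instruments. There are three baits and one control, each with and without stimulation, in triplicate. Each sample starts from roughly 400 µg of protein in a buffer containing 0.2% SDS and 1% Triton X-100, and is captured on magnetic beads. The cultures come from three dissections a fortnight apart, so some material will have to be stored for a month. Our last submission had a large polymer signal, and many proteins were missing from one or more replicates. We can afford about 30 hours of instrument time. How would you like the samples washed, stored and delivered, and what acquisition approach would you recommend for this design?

We recommend detergent-free frozen beads, digested together and analysed by label-free DIA, which reduces missing values. Your polymer was most likely Triton, so the final washes matter most.

1. Include all eight conditions in each dissection. Snap-freeze lysates at −80 °C, then capture all 24 together with equal protein and one bead lot.
2. Wash with 1 mL volumes, twice in lysis buffer, then once each in 1 M KCl, 0.1 M sodium carbonate and fresh 2 M urea in Tris, pH 8.
3. Wash four times in 50 mM ammonium bicarbonate, moving to fresh low-bind tubes at the first and last washes, since Triton clings to plastic.
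4. Remove the liquid, freeze at −80 °C and deliver on dry ice. Include a sheet listing bait, stimulation, dissection and bead type.

After on-bead digestion, allow 60 minutes per injection, including about 40 minutes of gradient. That leaves six hours for pooled quality controls, blanks and reruns. We would randomise within each dissection, search library-free and include dissection in the statistical model. Compare each bait with its stimulation-matched control, as absence from controls can be real enrichment.

TMT is an alternative if gaps persist, but adds cost and compresses ratios. Please send one spare pulldown early, so we can check for polymer and add SP3 cleanup if needed.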